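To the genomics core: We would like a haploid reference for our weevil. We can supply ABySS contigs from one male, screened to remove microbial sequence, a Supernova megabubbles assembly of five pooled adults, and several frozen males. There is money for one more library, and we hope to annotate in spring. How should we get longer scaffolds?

Gut bacteria are the usual worry with whole insects, but your contigs have been screened for those. We would look instead at your second assembly, which lists alternative versions of the same regions side by side. A program that borrows from such a source can take the alternatives for different places and keep both. Here it would install two alleles as two loci, and you would annotate genes that the weevil doesn't have.

Scaffolding with a haplotype-redundant guide can spoil even clean contigs, leaving many or most complete BUSCOs, the benchmark single-copy genes, falsely duplicated. Spend the library on linked reads from one male. We will export in pseudohap2 style and take just one of the two files. Because that can still hold extra allelic copies, we will look for duplicated BUSCOs, regions at half depth, and length beyond a k-mer estimate from his reads. If these indicate leftovers, we will run Purge Haplotigs and recheck before scaffolding.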